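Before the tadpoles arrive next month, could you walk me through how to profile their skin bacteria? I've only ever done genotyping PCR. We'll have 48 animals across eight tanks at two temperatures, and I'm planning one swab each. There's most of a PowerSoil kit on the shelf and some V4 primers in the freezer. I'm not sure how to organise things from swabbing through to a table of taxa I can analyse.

I'd swab, extract with PowerSoil, amplify V4 and have a facility index and sequence it. Temperature is applied to tanks, so your replication is four per treatment. Assign tanks randomly and keep their water and nets separate.

1. Ask the facility whether your primers have compatible adapter tails. If not, reorder or send them DNA. Check the kit covers about 65 preps, and pilot a few spare tadpoles.
2. With fresh gloves per animal, rinse in sterile water and swab with a fixed number of strokes, say ten per side, avoiding the mouth and vent. Use fine sterile rayon or flocked swabs and freeze at -80 °C. Record tank, size and developmental stage.
3. Collect filtered water from each tank and two or three swabs exposed only to air and rinse water.
4. Put swab tips straight into the bead tubes and elute in 50 µl. Mix tanks and temperatures across batches, with a blank in each, and include one mock community. Low DNA readings are normal.
5. Run 25 µl PCRs with high-fidelity mix, 2 to 5 µl DNA and 0.2 to 0.5 µM primers, for about 30 cycles, annealing around 50 to 55 °C. Include water controls and set up away from genotyping products, since these primers amplify any stray bacteria. Expect about 290 bp, or 360 with tails. For failures, try both more template and a tenfold dilution before adding cycles.
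6. Submit everything, including blanks without bands, for 2 × 250 Illumina sequencing, aiming for 20,000 to 50,000 reads each. If swabs amplify barely better than blanks, submit separately indexed duplicate PCRs and trust only recurring taxa that the controls don't explain, since rare contaminants enter reactions at random and can miss the blanks.
7. Remove primers with cutadapt, run DADA2 and assign taxonomy with SILVA. Drop mitochondria and chloroplasts, and screen contaminants with decontam. QIIME 2 is a good alternative if you'd rather avoid R.

That gives you counts of each sequence variant per sample, which you can group by genus in phyloseq. Test temperature using tank averages or a model with tank as a random effect.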